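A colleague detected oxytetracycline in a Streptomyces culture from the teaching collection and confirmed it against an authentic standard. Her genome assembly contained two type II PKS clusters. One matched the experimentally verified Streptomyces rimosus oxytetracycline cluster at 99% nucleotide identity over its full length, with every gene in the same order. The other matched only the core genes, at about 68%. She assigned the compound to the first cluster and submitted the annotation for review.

Multiple hits like these arise because type II PKS clusters inherit similar core genes even when their products differ. Ranking them becomes unreliable when all candidates match moderately, or when the reference is a fragment with a tentative assignment. In those circumstances, a weaker match containing a minimal PKS and the genes for the distinctive decorations may make the entire compound.

Here, the match is nearly identical across a complete, experimentally verified cluster. It already includes the tailoring genes, and the chemical standard confirms the expected product. No required function is left for the second cluster to supply. Her choice of the best match is right, and the annotation should go ahead.

She should record the reference accession, identity and coverage, and state that the assignment rests on homology. Experience with assigning clusters from sequence varies between labs, so the usual check of the alignment for intact reading frames is worthwhile. A separate hunt for decoration genes or a knockout campaign is unnecessary for this annotation.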